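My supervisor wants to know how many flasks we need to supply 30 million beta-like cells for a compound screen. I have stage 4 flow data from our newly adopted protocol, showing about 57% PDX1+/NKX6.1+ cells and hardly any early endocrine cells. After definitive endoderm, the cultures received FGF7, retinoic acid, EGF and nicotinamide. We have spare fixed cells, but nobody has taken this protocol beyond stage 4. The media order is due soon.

PDX1+/NKX6.1+ cells made without BMP inhibition can carry an intestinal program and yield almost no beta-like cells. Our recipe has no BMP inhibitor, so I cannot size the order from 57%. Scarce early endocrine cells offer no comfort either.

I will co-stain the spare cells for PDX1, NKX6.1 and CDX2, gate against definitive endoderm, and divide triple-positive cells by all double-positive cells. Total CDX2 would mislead, because productive cultures can have it in NKX6.1-negative cells. There is no validated cutoff.

If overlap is substantial, I will try 50 ng/mL Noggin throughout stages 2–4, checking that CDX2 falls and PDX1/NKX6.1 holds. I will not economize with LDN193189 in stage 2 alone, which can give matching stains without better endocrine output.

Evidence for the rescue is limited, and low CDX2 guarantees nothing, so both recipes need the same pilot induction. I will check NEUROD1 and NKX2.2 around day three, then count final C-peptide+/NKX6.1+ cells per starting flask. The order is 30 million divided by the better yield, plus spare flasks.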